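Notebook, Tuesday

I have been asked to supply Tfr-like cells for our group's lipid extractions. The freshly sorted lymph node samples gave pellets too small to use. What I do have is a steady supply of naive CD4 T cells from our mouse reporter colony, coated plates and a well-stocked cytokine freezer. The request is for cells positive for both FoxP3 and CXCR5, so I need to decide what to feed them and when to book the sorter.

My instinct is to push CXCR5 with IL-6, IL-21 and anti-IL-2, but that would strip away newly induced FoxP3. Extra IL-2 would suppress CXCR5 instead. TGF-β induces both markers, provided I leave the cells' own IL-2 alone.

So I'll activate on anti-CD3/CD28 with only TGF-β (5 ng/mL), anti-IFN-γ and anti-IL-4 (10 µg/mL each), all present from seeding, and sort on day 3.5 without replating. I expect around 40% double-positives. That rests on one lab's experience, so I'll pilot it, and check the lipids against fresh Tfr cells.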